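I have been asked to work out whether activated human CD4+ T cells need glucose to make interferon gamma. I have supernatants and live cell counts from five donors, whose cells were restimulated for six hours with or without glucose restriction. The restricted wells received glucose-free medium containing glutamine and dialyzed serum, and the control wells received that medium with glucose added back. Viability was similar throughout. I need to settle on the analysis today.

A cytokine drop can overstate glucose dependence if the treatment also impairs respiration independently of glucose. That happens with transporter inhibitors such as WZB117, which can lower oxygen consumption at 1 µM yet fully block glycolysis only near 100 µM. Reports vary, so with a drug I would titrate against both rates myself.

These wells differ only in the glucose supplied, so any respiratory change is part of the response to glucose. I will normalize interferon gamma to live cells, compare conditions within donors, and report the paired difference with its confidence interval.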